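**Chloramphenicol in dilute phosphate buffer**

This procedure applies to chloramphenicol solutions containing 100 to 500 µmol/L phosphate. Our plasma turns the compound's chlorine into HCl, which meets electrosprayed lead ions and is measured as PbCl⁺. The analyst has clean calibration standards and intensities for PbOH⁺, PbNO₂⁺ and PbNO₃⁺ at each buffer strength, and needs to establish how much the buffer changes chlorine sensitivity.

1. Inject equal chloramphenicol concentrations at every buffer strength, because only chlorine response measures suppression. Reagent ions fall about three times as far, probably because they become PbH₂PO₄⁺, which remains reactive toward HCl.
2. Subtract blanks, since the lead electrolyte can contain chloride.
3. Calculate S as buffered response over clean response, and divide results by S. Verify with spiked samples, since real matrices may differ.
4. Repeat if you change metals, because tolerance depends on chloride selectivity. Favor those whose aqueous chloride log K exceeds both 1 and the nitrate value.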